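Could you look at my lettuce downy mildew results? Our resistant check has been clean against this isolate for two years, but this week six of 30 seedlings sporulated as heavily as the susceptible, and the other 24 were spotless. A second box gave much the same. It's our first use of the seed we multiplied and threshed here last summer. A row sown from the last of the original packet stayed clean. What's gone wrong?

Your new seed lot almost certainly contains susceptible off-types. The original packet stayed clean, and the new seedlings split into spotless and fully susceptible, which points to the seed rather than a change in the isolate.

- The likeliest cause is seed mixed in during harvest, threshing or cleaning. Check what went through the sieves and bags just before it.
- A susceptible volunteer or mislabelled plant may have been harvested with the rest. In a small plot, one plant could supply a fifth of the seed.
- Segregation is less likely. Lettuce mostly selfs, and stray pollen last summer would still give resistant seedlings if the gene is dominant, so the parents would already have had to be heterozygous.

To confirm, test about 50 seedlings from each lot side by side with your susceptible check, using fewer of the original if it is scarce. Growing on some uninoculated plants may reveal a different leaf type, and mixed seed colour would give it away today.

Stop using the new lot as a check, and reserve some original seed for multiplication. Bag the plants, thresh each separately with clean equipment, and test about 20 progeny per plant, bulking only families that stay entirely clean. Failing that, get fresh authenticated seed. This week's other scores should stand, but check any other lots threshed alongside this one.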